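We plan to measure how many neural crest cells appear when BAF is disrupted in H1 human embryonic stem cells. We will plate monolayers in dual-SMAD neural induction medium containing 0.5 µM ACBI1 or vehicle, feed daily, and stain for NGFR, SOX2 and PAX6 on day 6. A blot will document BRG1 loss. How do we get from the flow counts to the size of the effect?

Start ACBI1 24 hours before induction, at 0.5 µM in TeSR-E8, and keep it in the plating medium and every daily feed. Give vehicle on the same schedule.

The need for that extra day follows from how the counts arise. The crest fraction is f = (NGFR-positive cells negative for both SOX2 and PAX6) / (all single cells analyzed), and the effect is f(ACBI1) − f(vehicle).

The numerator rises only if depletion covers an early window spanning the onset of induction. A day −1 start meets that requirement. A start at plating leaves crest at control levels, even though BRG1 disappears rapidly and dosing continues. Your planned subtraction would therefore come out near zero beside a convincing blot, and you would wrongly conclude that BAF disruption produces no crest. The blot reports protein at harvest, whereas the counts depend on when treatment began.

With pretreatment, expect crest to make up roughly a tenth of cells by day 6. Gate the three markers jointly, and report the difference between the pretreated cultures and their matched vehicle controls.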